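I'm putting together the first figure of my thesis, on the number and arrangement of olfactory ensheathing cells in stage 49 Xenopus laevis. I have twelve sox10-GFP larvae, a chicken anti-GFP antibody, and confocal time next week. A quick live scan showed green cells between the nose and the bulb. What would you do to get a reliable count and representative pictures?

In the larval Xenopus olfactory nerve, sox10-GFP shows only a few round cells, mostly near the surface, even with anti-GFP. Their identity is unresolved, and a figure based on them would miss the fusiform cells wrapping the axon bundles. You need a vimentin antibody to see those.

Three days before fixing, electroporate fluorescent dextran into the nose. Give the larvae one hour in fixative, slice horizontally at 300 µm, and leave the slices in anti-vimentin (1:250) for two nights at 4°C. Add your secondary antibody and a nuclear dye.

Scan the entire depth and count the nuclei of vimentin-positive cells, anticipating something like 300 per nerve. Leave out the bulb, where radial glia stain. For pictures, show anterior, middle, and posterior cross-sections with processes surrounding dextran-filled bundles. Caption these "putative ensheathing cells," as some fibroblasts may be included, and give the "sox10-GFP-positive cells" their own panel.

Experience varies between labs, so process a couple of larvae first and see whether your line behaves this way.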